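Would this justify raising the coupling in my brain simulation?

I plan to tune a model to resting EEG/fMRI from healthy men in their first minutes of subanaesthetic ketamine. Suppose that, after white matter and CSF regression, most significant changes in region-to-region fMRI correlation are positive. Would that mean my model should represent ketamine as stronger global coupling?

Recompute your fitting target under two more clean-ups before tuning anything. Such scans show mostly increases after tissue regression but mostly decreases after independent component analysis (ICA) denoising, so your parameter could inherit a preprocessing choice.

First add ICA noise regressors. Then substitute equally many phase-randomised ones, each correlating below 0.1 with its source, to control for regressor count. ICA probably reduces drug artefacts but may discard neural signal. If the three targets disagree in overall direction, fit each and report the fits together, stating that the target's direction depends on denoising.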